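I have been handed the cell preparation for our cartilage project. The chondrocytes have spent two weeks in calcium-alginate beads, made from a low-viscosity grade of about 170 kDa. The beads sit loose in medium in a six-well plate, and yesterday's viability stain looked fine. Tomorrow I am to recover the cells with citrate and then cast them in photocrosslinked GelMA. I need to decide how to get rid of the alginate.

Does chain length matter here? It does when alginate is enclosed in crosslinked GelMA, because citrate only removes calcium and long chains can stay trapped. Then I would shorten them beforehand, although labs report mixed results and I would have to verify clearance. But my beads are loose, and the GelMA comes later. The freed chains will pass straight into the liquid. I will use the usual 55 mM citrate for up to 20 minutes, check that no bead fragments remain, then pellet and wash the cells.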